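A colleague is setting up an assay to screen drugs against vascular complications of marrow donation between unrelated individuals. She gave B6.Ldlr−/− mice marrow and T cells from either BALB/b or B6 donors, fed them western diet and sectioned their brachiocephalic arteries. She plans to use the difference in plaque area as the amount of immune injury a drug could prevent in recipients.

These areas arise from both alloreactivity and the inherited traits of donor-derived macrophages. Inheritance can apparently dominate, leaving BALB/b recipients with less plaque even when their T cells add to it. Her difference therefore cannot define preventable injury.

She should rerun BALB/b transplants with and without T cells and take the difference in mean area as her screening window. An equivalent B6 pair serves only to confirm dependence on mismatch. Evidence across laboratories is inconsistent, so she should verify that window in this artery before testing drugs.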